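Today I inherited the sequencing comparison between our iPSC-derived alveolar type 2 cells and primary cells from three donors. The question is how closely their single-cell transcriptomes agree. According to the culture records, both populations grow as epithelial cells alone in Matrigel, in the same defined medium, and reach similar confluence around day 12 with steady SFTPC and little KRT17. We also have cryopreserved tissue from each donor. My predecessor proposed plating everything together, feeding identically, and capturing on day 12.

Is there any reason to treat the two populations differently? There would be if the primary cells depended on fibroblasts, as they do in CK+DCI. Giving the iPSC-derived cells MRC5 for the sake of symmetry can lower their SFTPC and induce a KRT17-positive transitional state, making the resemblance look poorer than it is.

Our cultures contain no fibroblasts, though, and the records show that both keep their identity in the shared medium. They are also ready at the same time, so separate start dates would gain nothing. I'll use the plan as written.

I'll plate everything on one morning, use the same Matrigel lot and feeding schedule, and book capture for day 12. That day I'll also isolate uncultured type 2 cells from the donors' tissue, since culture itself reduces maturation and immune gene expression. I'll sort the cultures for viability without selecting on SFTPC. Then I'll calculate Pearson correlations between samples across roughly 3,000 variable genes and compare maturation within each cell cycle phase.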